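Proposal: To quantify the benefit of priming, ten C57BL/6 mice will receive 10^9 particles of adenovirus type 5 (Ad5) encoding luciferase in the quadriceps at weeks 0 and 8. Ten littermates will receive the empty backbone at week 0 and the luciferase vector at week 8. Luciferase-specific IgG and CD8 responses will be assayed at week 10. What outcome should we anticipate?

Review: The control's opening injection shares a component with the dose that follows it. Where a first encounter breeds resistance to a second, controls start at a handicap, which is easily booked as a gain for the other group.

Here the shared component is Ad5. Mice that have seen it usually mount reduced or absent antibody and CD8 responses to what it later encodes. I would anticipate a wide gap that overstates the benefit of priming, and that could appear even if two doses were no better than one. The record across laboratories is uneven, with antibodies sometimes enhanced, so verify the direction here.

Include ten more littermates given buffer at week 0 and vaccine at week 8, and calculate the prime's benefit against them. Report empty-first minus buffer-first as the vector effect, with two-sided confidence intervals, once for log IgG titers and again for CD8 responses.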